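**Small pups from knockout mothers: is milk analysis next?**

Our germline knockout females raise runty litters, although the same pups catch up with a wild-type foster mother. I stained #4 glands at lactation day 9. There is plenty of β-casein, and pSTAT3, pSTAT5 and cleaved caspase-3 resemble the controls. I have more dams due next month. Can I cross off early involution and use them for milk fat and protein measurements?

Examine thoracic #3 alongside #4 in those dams before crossing anything off. Mouse gland pairs can regress independently, and #3 can be severely involuted in an animal whose #4 markers are normal. Since the litter lives on milk from all the glands, what you can say so far is "involution was not detected in #4." Abundant β-casein doesn't show that enough milk reaches the pups.

For the next cohort, do the following:

1. Log pup deaths and which teats are in use. At dissection, photograph all five pairs in place.
2. Remove and weigh #3 and #4 from every dam. Take any other odd-looking gland too, with the matching control gland. Keep tiny or unsuckled glands, and never pool or swap positions.
3. Fix one side and snap-freeze the other, using the same sides in both genotypes. If left and right look different, split each gland between fixative and freezing. Before freezing, trim muscle off #3 and cut the lymph node out of #4.
4. Quantify alveolar abundance, nuclei per area and all four of your markers at both positions.
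5. Compare knockout with control within each position, with n equal to the number of dams. To claim a regional effect, calculate #3 minus #4 for each dam and compare those differences between genotypes.

Call it involution where lost alveoli coincide with increased pSTAT3 and cell death and decreased pSTAT5. If #3 fits, check your log, because a gland the pups have abandoned will regress anyway. Also look at #3 in virgin and late-pregnant females to see whether it ever developed properly.

If both positions are normal, milk composition becomes a better bet, along with ejection and maternal care. The regional pattern is known from just one line and has no established mechanism, so let your own sections show whether #3 is affected.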